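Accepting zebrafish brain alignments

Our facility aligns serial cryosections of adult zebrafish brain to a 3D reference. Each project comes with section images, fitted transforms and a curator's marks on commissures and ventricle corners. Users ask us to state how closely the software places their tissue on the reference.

1. Have the curator define about 20 scattered reference landmarks, a. Her distances on real fish cannot grade the software alone, because her own mistakes may dominate and survive repeat marking.
2. Cut the reference digitally at a realistic tilt and spacing, dropping incomplete slices. Vary the contrast, apply warps from real projects, and add random rotations and shifts, initially within 2.5° and 10 pixels. Record the true mapping back, G, because only a known answer separates curator from software.
3. Confirm that G returns each landmark's true slice position, s, to within half a section spacing of a. This catches construction mistakes.
4. Run the whole pipeline unchanged to estimate T, so that the test reflects routine use.
5. Collect her marks, h, blind on the unregistered slices. Let her select the slices, since that choice contributes error.
6. Report curator error |G(h) − a|, software error |T(s) − G(s)| and combined error |T(h) − a| as 3D distances in micrometres. Call the software figure optimistic, because simulated tissue is undamaged and matches the reference.
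7. Label distances from real fish as combined error. Values near her own probably reflect the limit of her marking.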